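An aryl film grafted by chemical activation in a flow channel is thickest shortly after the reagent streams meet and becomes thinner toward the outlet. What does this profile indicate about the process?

It suggests that growth is limited by the supply of reactive species. Aryl radicals are generated fastest soon after the streams meet, where precursor and activator are most concentrated. The radicals are too short-lived to travel far, so the film thins downstream as their precursors are consumed in solution and at the walls. With iodide as activator, accumulating iodine can also trap radicals, thinning the film even while precursor remains plentiful. The short distance before the maximum reflects the time needed for mixing and activation.

A growing diffusion boundary layer can also cause thinning, so the profile alone doesn't give a reaction rate or mechanism. To check, add a delay length between the junction and the substrate. A much thinner film points to upstream consumption or iodine buildup, while an unchanged profile points to local transport.

For a more even coating, increase the flow moderately, shorten the coated stretch or, if activator is running out, add it at several points.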